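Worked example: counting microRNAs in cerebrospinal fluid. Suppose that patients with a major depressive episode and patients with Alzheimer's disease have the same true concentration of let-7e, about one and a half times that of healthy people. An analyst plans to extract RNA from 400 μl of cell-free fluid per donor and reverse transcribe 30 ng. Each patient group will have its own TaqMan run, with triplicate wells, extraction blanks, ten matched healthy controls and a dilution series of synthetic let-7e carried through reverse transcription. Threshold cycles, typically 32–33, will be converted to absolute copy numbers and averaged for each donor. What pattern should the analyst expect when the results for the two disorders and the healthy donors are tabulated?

At threshold cycles of 32–33, a 1.5-fold difference amounts to only about 0.6 cycle. A shift of that size between runs is plausible, so raw cycles from the two disorders could mislead. Here, however, each run has its own standards, carried through reverse transcription, so changes in reagents, enzyme efficiency or threshold setting move samples and standards together. An error in preparing one dilution series would survive calibration, but it would scale that run's healthy controls equally and cancel in the patient-to-control ratio. Sampling noise, with roughly tens to hundreds of templates per well, adds scatter without favouring either disorder.

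The synthetic standard does differ from the samples in escaping extraction losses and any inhibitors carried over from the fluid. Absolute counts may therefore be low. To erase the elevation, though, recovery would have to be about a third lower in patients than in controls, which is unlikely for similar cell-free fluids processed alike.

The fixed 30 ng input also deserves a check, because it yields copies per mass of RNA. A group with 50% more total RNA would lose its apparent elevation. Nothing given indicates such a difference, and cerebrospinal fluid contains so little RNA that a nominal 30 ng is likely to represent much of the extract, or to include carrier or absorbance background. Recording the fraction of each eluate used allows conversion to copies per millilitre and removes this dependence.

The analyst should expect both patient groups to show similar let-7e levels, each about 1.5 times its healthy controls, with no systematic difference between depression and Alzheimer's disease beyond sampling scatter. The table should give copies per volume of fluid alongside the within-run ratios. Measuring the disorders in separate runs should neither create nor conceal a difference.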